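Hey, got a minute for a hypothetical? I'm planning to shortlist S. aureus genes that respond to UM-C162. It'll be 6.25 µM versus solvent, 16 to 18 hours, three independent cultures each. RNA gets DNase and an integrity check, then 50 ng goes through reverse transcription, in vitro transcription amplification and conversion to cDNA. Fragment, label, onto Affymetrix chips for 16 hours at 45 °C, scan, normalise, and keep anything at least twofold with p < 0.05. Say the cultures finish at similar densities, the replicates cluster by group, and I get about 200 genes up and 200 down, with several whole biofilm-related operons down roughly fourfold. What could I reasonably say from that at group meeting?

The first thing I'd weigh is whether amplifying 50 ng could manufacture those differences. If roughly 2 to 5% is mRNA, you have 1 to 2.5 ng, or a few billion molecules. Even a transcript at one part per million starts with thousands of copies, so sampling noise is small. In vitro transcription is approximately linear, and although some sequences amplify or hybridise better than others, you compare each gene with itself under the same protocol. A false fourfold change would need a large, treatment-specific bias repeated across cultures and across the different sequences in an operon. That is unlikely. Probe saturation and background would mostly compress real changes at the brightest and dimmest ends.

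Normalisation could mislead if much of the transcriptome moved one way. Your 400 genes are roughly 15% of about 2,700, split evenly, which leaves a large stable majority to anchor it. Any residual scaling error might move borderline genes across the twofold line, but would hardly create fourfold drops in selected operons. As usual, the values describe relative transcript abundance.

Growth state also matters, since many biofilm genes follow cell density. Similar final densities argue against gross growth inhibition as the explanation, although a single late sample can't separate direct responses from downstream changes in metabolism or regulation.

You could reasonably say that 6.25 µM UM-C162 reproducibly changes the S. aureus expression profile at 16 to 18 hours, with about 400 candidate responsive genes and roughly fourfold lower transcript levels across several biofilm-related operons, without an obvious loss of growth yield. That is a sound shortlist, and the coordinated operons are its strongest entries. It fits an antibiofilm action, though it doesn't identify the compound's target. I'd take a few of those operons forward to RT-qPCR and functional tests.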